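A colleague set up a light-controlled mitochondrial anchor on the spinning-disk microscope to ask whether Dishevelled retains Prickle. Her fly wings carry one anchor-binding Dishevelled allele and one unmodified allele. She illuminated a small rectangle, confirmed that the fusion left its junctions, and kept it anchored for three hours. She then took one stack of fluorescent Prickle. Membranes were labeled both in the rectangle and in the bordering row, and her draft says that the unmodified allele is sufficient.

**Review:** That stack cannot distinguish continuous protection from disruption followed by recovery. Pulling a tagged scaffold out of established complexes can act dominantly over the unmodified protein, and displaced Prickle can regain membranes within an hour. Adding a null mutant would not settle the matter, since chronic absence can leave Prickle junctional.

The priority is a movie. She should image before illumination, during recruitment and every few minutes through the first hour, then hourly. She should track asymmetry as well as membrane signal, because reattachment need not restore polarity.

The bordering row is also an unsafe reference, as release can propagate distally beyond targeted cells. She should measure a constant cytoplasmic area in each successive cell, proximally and distally, average by wing, and find where values return to baseline. Checking mitochondrial recruitment outside the rectangle will help separate propagation from stray light, and illuminated wings without the anchor will reveal photodamage.

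Recovery timing and dominance need establishing for this optical tool. She should vary the unmodified gene dose and stain for that protein's location before claiming sufficiency.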